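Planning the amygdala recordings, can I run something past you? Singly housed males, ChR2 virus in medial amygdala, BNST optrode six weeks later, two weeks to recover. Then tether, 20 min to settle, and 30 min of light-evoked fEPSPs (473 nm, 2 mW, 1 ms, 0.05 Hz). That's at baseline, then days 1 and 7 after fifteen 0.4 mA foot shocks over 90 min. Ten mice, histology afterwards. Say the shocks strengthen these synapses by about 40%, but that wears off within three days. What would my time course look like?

The time course will follow synaptic strength provided that the light, the opsin and the handling contribute about the same at every session.

Blue light does more than open ChR2. It can warm tissue and produce a photoelectric transient on the electrode, and repeated stimulation can itself alter synapses. Each pulse here carries only 2 µJ, however, so heating is negligible. Twenty seconds between pulses allows ChR2 and transmitter release largely to recover, and 90 pulses at that rate are unlikely to induce plasticity. A fixed artefact as large as the synaptic response would halve the apparent gain if included in the measurement, but it should be concentrated around the 1 ms pulse. Measuring the later synaptic slope largely avoids it.

The virus and implant could also cause drift, since rising expression would enlarge responses and scarring could shrink them. Either would need to shift the signal by tens of percent within about a week to change the pattern. At eight weeks after injection and two weeks after implantation, both should be fairly settled, making modest drift more likely.

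Handling and tethering are mild stressors, and arousal affects field potentials. However, they recur at each session, with 20 minutes to settle, and single housing is constant throughout. Shocked mice may react more strongly to handling, but that is unlikely to erase a 40% change or sustain one at day 7.

With each mouse normalised to its own baseline, the expected course is therefore 100% before shock, roughly 140% on day 1 and roughly 100% on day 7, with an approximately flat trace within each 30-minute session. The day 1 value will be somewhat lower if decay has already begun. These sessions would show that the strengthening is transient, but would only place its disappearance between days 1 and 7. Locating it within three days would require a day 3 recording.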